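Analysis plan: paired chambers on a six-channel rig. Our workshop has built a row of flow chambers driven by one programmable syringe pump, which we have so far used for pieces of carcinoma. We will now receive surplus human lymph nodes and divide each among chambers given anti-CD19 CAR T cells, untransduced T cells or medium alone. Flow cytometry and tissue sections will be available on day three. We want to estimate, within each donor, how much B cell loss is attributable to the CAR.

All tissue will be embedded in 0.5% agarose, without collagen sponges. The usual sponge sandwich lets lymphocytes wash out, probably because they are loosely anchored, and gives poorer viability. A different pump does not remove that problem, and escaped B cells could be mistaken for killed ones.

1. We will cut four 3 mm cubes per chamber and use matched fresh pieces to measure cell number, viability and subsets.
2. Each set will be embedded in 300 µL of 0.5% agarose at 40 °C. Once set, the gel will be held between two adaptors in 10 mL of medium.
3. The pump will alternately infuse and withdraw 3 mL at 1 mL/min, with five-second pauses.
4. At 24 hours, CFSE-labeled T cells will be added to the medium. The 1:1 dose equals total tissue cells multiplied by the measured B cell fraction. The gel will stay on, because CAR T cells reach embedded tissue despite its small pores.
5. After another 48 hours, we will collect the medium, dissociate two cubes for Annexin V/DAPI and lineage staining, and section two.
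6. Retention will be calculated as tissue cells / (tissue cells + medium cells), excluding labeled cells. Viability and subset frequencies will be divided by the donor's fresh values.
7. The primary endpoint will be 1 − (live B cells with CAR T cells / live B cells with untransduced cells), using matched amounts of tissue.
8. Entry will be scored separately in sections, since cytometry includes cells stuck to the surface. We expect labeled cells to make up a couple of percent at most, and will not infer killing from their abundance.

Support for this mount comes from few samples in one laboratory, so we will first check retention and viability on our rig. We will draw no conclusions about patient outcomes.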